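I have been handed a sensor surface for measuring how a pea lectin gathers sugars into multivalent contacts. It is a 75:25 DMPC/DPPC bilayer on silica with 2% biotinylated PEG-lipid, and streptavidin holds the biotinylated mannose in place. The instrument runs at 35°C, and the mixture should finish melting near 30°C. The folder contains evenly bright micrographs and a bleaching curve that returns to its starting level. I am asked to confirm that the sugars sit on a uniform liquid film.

That melting temperature describes lipid alone, and we work only five degrees above it. Within such a margin, binding neutravidin to anchors can apparently induce gel domains too small to resolve optically. Anchors would travel around them, so I would get the same even brightness and full recovery. The evidence covers one lipid pair and one linker, with gel identity inferred, so I must find out whether streptavidin does this too.

First I will prepare our mixture, neighbours on either side, and pure DMPC as a fully fluid reference. All will share the same smooth silica, anchor fraction and temperature, and I will check by fluorescence that protein loading is comparable.

The measurement that matters most is atomic force microscopy before and after coupling. I will scan fields about 3 µm wide at 35°C, add streptavidin to the liquid cell at the sensor's loading, wait about an hour, and rescan. A bare scan alone cannot reveal anything the protein creates. If patches appear, I will check for protein clusters by imaging coated DMPC, and see whether the patches vanish on warming and return on cooling.

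Next I will briefly bleach a uniform disc of labelled protein on each composition. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach). The diffusion coefficient is D = 0.224w²/t, with w the disc radius and t the recovery half-time.

Plotting both against composition will locate our fluid plateau. Plateau D with R near one is consistent with one phase. Reproducibly lower D with R near one suggests obstacles in connected fluid, and a fall in both means the fluid is breaking up.

For now I can report only mobile sugars in connected fluid that may contain gel nanodomains. If the lectin analysis needs a uniform film, I will recommend a mixture well inside the plateau.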